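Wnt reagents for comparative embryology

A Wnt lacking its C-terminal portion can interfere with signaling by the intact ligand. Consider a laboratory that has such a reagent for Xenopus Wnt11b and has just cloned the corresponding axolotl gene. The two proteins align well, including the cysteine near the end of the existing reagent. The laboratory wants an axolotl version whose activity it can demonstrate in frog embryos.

The endpoint must be chosen experimentally, because neither length nor that cysteine predicts potency reliably. Removing 12 more residues makes truncated human WNT11 a better inhibitor and frog Wnt11b a worse one. Other orthologs remain uncertain.

Prepare several cleanly terminated constructs, including the aligned position and one roughly 12 residues upstream. Give sibling embryos equal dorsal mRNA doses, including intact ligand and the established inhibitor as references. Compare loading-corrected protein levels using a shared epitope. Select a well-accumulating product that promotes loss of pitx2c, since bilateral expression instead characterizes excess Wnt11 activity.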